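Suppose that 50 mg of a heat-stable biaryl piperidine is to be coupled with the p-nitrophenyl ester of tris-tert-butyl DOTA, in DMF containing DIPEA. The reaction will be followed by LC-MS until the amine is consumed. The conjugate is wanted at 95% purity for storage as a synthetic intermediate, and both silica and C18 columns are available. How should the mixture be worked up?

Whenever consumption of a reactant marks the endpoint, ask whether some product remains in a convertible form that chromatography would discard.

With unprotected DOTA-p-nitrophenyl ester it can. The conjugate may carry one to three extra nitrophenyl groups, and about 3 hours at 70 °C before HPLC converts these adducts into product. Their origin is unknown, but they are presumed to be esters of the chelator's three free carboxylic acids.

In the present reagent, all three positions are already occupied by tert-butyl groups, so the adducts are not expected and a heating step has no purpose. The ordinary workup is correct. Once the amine has gone, remove the solvent, purify the protected conjugate by chromatography, and pool and dry the fractions that reach 95% purity.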